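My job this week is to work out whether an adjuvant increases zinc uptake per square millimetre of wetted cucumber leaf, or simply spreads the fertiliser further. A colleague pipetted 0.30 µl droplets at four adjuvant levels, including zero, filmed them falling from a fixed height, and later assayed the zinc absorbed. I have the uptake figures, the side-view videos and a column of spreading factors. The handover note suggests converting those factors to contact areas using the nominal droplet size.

A pipetted surfactant droplet can contain air, and the camera counts that air as part of its diameter. Bubbles may be commoner in the stronger mixtures, so the spreading factor β = D/D₀ can fall even while the footprint grows. Multiplying β by the nominal diameter would carry that error into my areas. A droplet that was half air would have its area understated by over a third and its uptake per area overstated by about 60%. I could mistake that for better penetration.

So the real footprints matter most. I will recover each one as D = β × D₀, using that droplet's own imaged pre-impact diameter, or measure it afresh. All readings must come from the same time after settling. Overhead pictures would be better, but with side views I will use A = πD²/4 and state that I assumed circles. Wherever the original measurement cannot be recovered, the ratio alone gives me no trustworthy area.

Next I will confirm that volume and height were constant throughout, since both interact with concentration. The liquid-equivalent diameter is Dₗ = (6V/π)^(1/3), or 0.831 mm for 0.30 µl. I will look for bubbles before impact, flag droplets that exceed Dₗ by more than the scatter in the zero-adjuvant group, and estimate their air fraction as 1 − (Dₗ/D₀)³. If oversized droplets look clear, I will weigh a batch to check delivery.

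Then I will plot D₀, bubble frequency, A and β against concentration. A rising D₀ alongside a falling β would point to the denominator. I will rank coverage by A, give the gain at each step, and use √(4A/π)/Dₗ if anyone wants a ratio.

Only then will I divide absorbed zinc by A. I will repeat everything with bubble-free droplets, because bubbly ones can burst as films and cover extra leaf. Evidence for the bubble trend is qualitative and narrow, so our own frames must decide whether it applies, and my conclusion will cover pipetted droplets only.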